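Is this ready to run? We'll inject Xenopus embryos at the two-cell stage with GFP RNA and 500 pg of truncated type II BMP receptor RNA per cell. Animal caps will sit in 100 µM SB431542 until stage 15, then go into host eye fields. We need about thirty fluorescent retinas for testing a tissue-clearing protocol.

A generous dose of blocker often touches related pathways, and their effects then get attributed to the named target. This receptor can suppress Activin/Nodal–Smad2 signaling even when BMP is only partly inhibited, so retina credited to BMP loss may reflect both. Experience differs between labs, which is why anyone making that attribution should titrate against both phospho-Smads.

You are attributing nothing, however. You need a supply of tissue, and in frog caps dual inhibition is a useful way to get it. Adherent human embryonic stem cells would need a comparison with and without SB431542, since sustained dual blockade can repress their eye-field genes.

For your caps, go ahead at the planned doses without a selectivity series, and collect the fluorescent retinas as usual.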